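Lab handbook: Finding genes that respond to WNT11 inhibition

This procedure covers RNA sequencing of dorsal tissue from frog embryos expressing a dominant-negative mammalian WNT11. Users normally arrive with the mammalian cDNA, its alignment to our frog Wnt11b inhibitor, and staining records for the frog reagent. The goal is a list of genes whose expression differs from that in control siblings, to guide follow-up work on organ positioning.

Compare several truncation endpoints before collecting tissue for sequencing. A weak inhibitor can make responsive genes look unaffected.

1. Clone the aligned stop, a stop about 12 residues earlier, and neighbors as budget permits. The earlier cut helps human WNT11 but hurts frog Wnt11b, so conservation cannot settle the choice. For human, include 271, which is favored but not a proven optimum.

2. End each protein on native sequence, because an extra tail can largely eliminate activity.

3. Deliver matched mRNA doses dorsally within one clutch. Include full-length ligand and the frog inhibitor to show both directions of effect.

4. Probe an epitope common to the mammalian constructs. Calculate (band/loading control) divided by the same ratio for full length. Low values warn of weak activity, although blots are only semi-quantitative.

5. Record pitx2c as left, right, bilateral or absent. Inhibition increases absence and overactivation mainly gives bilateral staining, so pooling them could select the wrong reagent.

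6. Sequence with the candidate that combines good abundance and inhibition. Confirm reduced nodal1 using plasmid delivery, and ideally test wild-type rescue, to support specificity.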